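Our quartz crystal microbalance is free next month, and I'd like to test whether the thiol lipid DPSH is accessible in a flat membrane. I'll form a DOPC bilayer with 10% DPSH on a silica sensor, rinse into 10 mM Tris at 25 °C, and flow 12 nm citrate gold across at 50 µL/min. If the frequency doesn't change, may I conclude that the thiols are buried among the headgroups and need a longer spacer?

You would be judging a group's accessibility with a probe that has a charge of its own. Such a probe must first reach the surface and then react, and a blank doesn't tell you which step failed. At low ionic strength, a similarly charged surface can deflect it even when the groups are fully exposed.

Your probe is coated in anionic citrate, and each DPSH adds an anionic phosphate to the bilayer. I therefore suspect you'd see little binding wherever the thiols sit, and might start synthesising spacers for no reason. The barrier is established for vesicles of this composition, though it needs confirming on a supported membrane.

With those vesicles, thiols by themselves fail to attach citrate gold reliably, and the cure is to turn the membrane positive beforehand. Measure the zeta potential of your starting vesicles in the running buffer, expecting about −35 mV. Then prepare another set from DOPC, cationic DOTAP and DPSH at 65:25:10 by mass, check that they are positive, and make a second bilayer from them. If charge is the obstacle, that sensor should gain mass. Because DOTAP can bind gold unaided, run a third bilayer with the same DOTAP content and no DPSH. Compare how much gold these two retain under identical washes before saying anything about the thiols.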